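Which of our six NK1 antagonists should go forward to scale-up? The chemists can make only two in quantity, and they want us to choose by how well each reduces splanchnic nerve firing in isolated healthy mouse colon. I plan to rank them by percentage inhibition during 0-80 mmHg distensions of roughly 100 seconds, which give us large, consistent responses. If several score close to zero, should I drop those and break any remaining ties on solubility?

Build the ranking on a slow fill to 120 mmHg, and drop nothing on the strength of the short distensions. In healthy mouse colon, even 10 µM aprepitant has no detectable effect on your current ramp, although it removes about a third of the overall response to the slow one. Good antagonists could score zero, leaving you to choose on noise.

With atropine and nifedipine present at 10 µM each, close the outflow and record two reference fills to 40 mmHg at 1 mL/h. Then give each preparation one treatment: a candidate, vehicle or 10 µM aprepitant. Keep it on during a single 0-120 mmHg fill at the same rate, which takes around 6-10 minutes. Subtract baseline, express firing as a percentage of the second reference peak, and compare areas under the pressure-response curves.

Expect plenty of firing to survive NK1 blockade, so judge the candidates against aprepitant's partial effect. Once that control separates from vehicle, pick your two from the slow-fill results, using solubility for close calls.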